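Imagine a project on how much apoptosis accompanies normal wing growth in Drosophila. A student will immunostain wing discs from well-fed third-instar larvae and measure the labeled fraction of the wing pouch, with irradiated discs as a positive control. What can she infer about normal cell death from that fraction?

Labeled fraction roughly equals dying fraction multiplied by detection efficiency. Irradiated discs cannot establish that efficiency for baseline death, so a blank could mean either factor is small. She must therefore vary the marker. In eye discs, cleaved Dcp-1 can show death that cleaved Caspase-3 misses, although this is unquantified, inconsistent between labs and unestablished for wings. She should stain separate siblings with each, measure at fixed thresholds, and test any signal by reaper/hid/grim knockdown in the pouch. She should use whichever marker gives confirmed signal or, failing that, report little apoptosis detected with these markers.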